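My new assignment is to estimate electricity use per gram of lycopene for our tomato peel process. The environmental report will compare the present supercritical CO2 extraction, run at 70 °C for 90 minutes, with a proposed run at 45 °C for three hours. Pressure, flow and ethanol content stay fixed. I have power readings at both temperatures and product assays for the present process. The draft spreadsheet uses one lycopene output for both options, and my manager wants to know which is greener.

I must measure the cooler run's own yield curve before dividing any energy figure by it. The spreadsheet assumes that time restores whatever cooling loses. If cooling lowers the plateau, we could spend twice as long pumping for less lycopene. It might instead nearly catch up. Published evidence points both ways, so I will test our peel.

I will collect fractions for at least three hours at each temperature and quantify them against standards. Then I will fit cumulative yield per gram to Y = A × (1 − exp(−kF)), where F = flow × time / peel mass, allowing each temperature its own plateau A and rate constant k.

Relative output equals the cool-to-hot yield ratio at 90 minutes times the cool run's gain from doubling. An already flat curve gains only about a tenth, while a rising one needs its late fractions measured. Re-extracting the cool residue at 70 °C will show whether product was left behind.

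Only then will I divide each option's kilowatt-hours by its own output, also reporting the result for stopping where each curve flattens.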